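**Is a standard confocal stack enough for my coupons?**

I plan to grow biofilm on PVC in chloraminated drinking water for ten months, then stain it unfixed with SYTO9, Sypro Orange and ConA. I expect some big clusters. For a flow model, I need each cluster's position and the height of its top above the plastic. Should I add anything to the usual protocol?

**Best answer:** No, your protocol covers it. Extra work would be needed if you were asking whether cells were increasing. Large clusters in such biofilms can look hollow, and biovolume can miss increases that cell counts and ATP reveal.

Your model needs position and top height, and both come from the upper surface, which stays visible even over a dark core. Stain for the usual 10–20 minutes and scan from the PVC to above the tallest cluster. Record each cluster's coordinates, subtract the PVC level from its top, and put those values in your model.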